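Anyone testing an antiviral coating would naturally assume that bare steel does nothing. Yet during long wet contact, steel itself can greatly reduce recoverable virus, so a working coating looks useless beside it. Inert plastic exposes the mistake. Whenever a reference produces the effect under test, subtracting it removes real activity.

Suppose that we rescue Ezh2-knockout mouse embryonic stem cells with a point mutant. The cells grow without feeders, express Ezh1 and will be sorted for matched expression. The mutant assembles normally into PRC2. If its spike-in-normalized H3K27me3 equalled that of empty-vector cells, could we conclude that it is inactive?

This reference may also be doing the job under test, and so concealing a contribution.

| Coating test | Rescue assay |
|---|---|
| Coating | Mutant EZH2 |
| Bare steel | Empty vector |
| Steel's own activity | Possible EZH1 compensation |
| Plastic | Catalytically dead rescue |

A tie could therefore hide a partly active mutant. In human leukemia cells, EZH1 protein rises after knockout and falls with either active or inactive EZH2, probably leaving extra methylation only in unrescued cells. In mouse cells this is a suspicion to test.

Add a catalytically dead rescue, confirm its expression and assembly, and blot EZH1 in every arm. Calculate activity as 100 × (mutant − dead)/(wild type − dead), and report empty vector separately. Call the mutant inactive in these cells only if it matches the dead rescue.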